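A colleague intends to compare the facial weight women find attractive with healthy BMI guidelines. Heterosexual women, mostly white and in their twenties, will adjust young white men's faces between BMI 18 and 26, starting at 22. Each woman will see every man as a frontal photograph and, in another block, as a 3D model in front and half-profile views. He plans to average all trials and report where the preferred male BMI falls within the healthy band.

The design is useful, but the single average should go. In this task, women take a little over one unit off photographs and leave two-view 3D faces near 22, a gap of about 1.4 units. Pooling hides that split and can suggest a general taste for slimmer men when all the slimming belongs to the photographs.

He should first compare each format's mean with 22. He should then subtract each woman's photograph mean from her 3D mean and report the average difference with its confidence interval. Block order should be randomized.

A 3D mean near 22 would also sit near the middle of the healthy band, inviting the conclusion that women favor a healthy weight. It might reflect indifference. He should add a slider running from 20 to 28 and see whether the mean follows the midpoint. Any claim about real-life preference also requires a comparison with judgments made in person.

My recommendation is to proceed with the second range included and to set each format against the guidelines separately.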